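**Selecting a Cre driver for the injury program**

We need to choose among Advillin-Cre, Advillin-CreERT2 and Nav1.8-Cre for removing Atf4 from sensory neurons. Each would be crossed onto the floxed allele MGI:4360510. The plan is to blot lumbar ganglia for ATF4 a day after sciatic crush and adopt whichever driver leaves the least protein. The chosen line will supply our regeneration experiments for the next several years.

Drivers are normally ranked by protein lost relative to Cre-negative floxed mice, which fails if those mice have none to lose. Injured ganglia from homozygotes of this line lack detectable ATF4 without Cre in at least one colony. Even a useless driver would then leave a blank lane.

1. **Test the allele before making the crosses.** Presume it is defective, and obtain about three Cre-negative homozygotes and three wild-type littermates. Only the wild types define normal expression.
2. **Blot ganglia with and without crush, at 24 hours.** Look for increased p-c-Jun in both genotypes and strong ATF4 in injured wild types. These exclude failed surgery and failed detection.
3. **Rank drivers only if homozygotes match wild types.** Calculate fractional loss as 1 − (Cre-positive signal ÷ Cre-negative signal), using injured samples normalized for loading. A denominator near background makes this meaningless.
4. **Replace the allele if its band is weak or absent.** No driver can restore the missing baseline. In that event, obtain a validated allele and compare the three drivers on it, retaining wild-type controls.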